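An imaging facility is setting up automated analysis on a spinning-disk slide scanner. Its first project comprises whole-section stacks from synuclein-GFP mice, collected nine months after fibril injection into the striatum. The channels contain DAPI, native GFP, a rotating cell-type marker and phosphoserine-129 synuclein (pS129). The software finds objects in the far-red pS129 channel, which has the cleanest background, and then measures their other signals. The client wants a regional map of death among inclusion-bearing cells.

The software creates objects from pS129, so an inclusion lacking it never reaches the results table. In these mice, such inclusions are a small minority but often adjoin pyknotic nuclei.

Suppose a region contains D pyknotic hosts and L intact hosts, which stain for pS129 with probabilities s and t. The scanner reports

sD / (sD + tL).

This equals the desired D / (D + L) only when s = t. If dying cells stain less often, the odds of pyknosis shrink by s/t, however many sections are scanned. That ratio is not well established and needs measuring locally.

To remove it, segment bright compact or flame-shaped GFP, with cutoffs from unseeded transgenic tissue and no roundness filter. Link objects to nuclei in three dimensions, then attach pyknosis, pS129 and cell identity as labels that exclude nothing. Audit pS129-negative objects with anti-GFP, ubiquitin and cleaved caspase-3.

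Finally, L includes astrocytes, which long outlast neurons with inclusions and can swamp the denominator. Map each cell type separately for each mouse, checking the mixture directly because striatal seeding reaches cortex slowly.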